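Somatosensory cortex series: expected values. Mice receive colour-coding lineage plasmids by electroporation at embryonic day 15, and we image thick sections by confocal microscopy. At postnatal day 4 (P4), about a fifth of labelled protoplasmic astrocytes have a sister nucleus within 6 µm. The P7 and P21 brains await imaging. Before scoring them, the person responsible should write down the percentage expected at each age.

Most people would scale the P4 value down with declining proliferation, which underestimates P21 severalfold.

1. Predict about 20% at both ages. Fewer pairs form as the cortex matures, but sisters also move apart less, and some seem to stall.
2. Check each animal using 100 × paired cells / labelled astrocytes scored. Keep the three-dimensional 6 µm cutoff, because the percentage depends on it. Evidence is limited, so modest age differences are possible.
3. Assess division separately with EdU, because adjacent sisters remain common when proliferation has almost stopped.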